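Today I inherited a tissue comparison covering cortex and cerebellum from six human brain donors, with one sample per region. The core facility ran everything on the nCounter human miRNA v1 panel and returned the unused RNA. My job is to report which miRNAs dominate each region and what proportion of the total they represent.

Each count arises when a miRNA is tagged, captured and imaged, so failed detection looks like absence. I expect abundant miR-124 in brain, and v1 can miss it. That evidence is thin and comes from induced neurons, so I'll check by qPCR, adding two anchor miRNAs that both platforms measure well.

If it was missed, I'll calculate anchor counts × 2^(anchor Cq − miR-124 Cq) per specimen, average across anchors and insert the labeled estimate. Then I'll recompute all proportions, since the original totals would inflate every other miRNA.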